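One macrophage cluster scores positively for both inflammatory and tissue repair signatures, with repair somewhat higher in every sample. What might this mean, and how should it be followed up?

Most likely these macrophages really run parts of both programs, which is common in tissue, where they rarely divide into clean M1 and M2 types. The higher repair score doesn't establish that repair dominates, though. Scores depend on the abundance and detection of each list's genes, so a consistent gap can come from the lists themselves.

I'd follow up in this order.

1. Compare each signature with itself across myeloid clusters. If you scored against all cell types, both may be positive simply because they contain general macrophage genes. Remove shared genes, rescore within monocytes and macrophages, and see which genes drive each score. If you used score_genes or AddModuleScore, whose binned controls can give each list its own offset, check whether the gap survives Adjusted Neighborhood Scoring (ANS), which matches controls closely to each gene's mean expression.

2. Plot one score against the other for individual cells, which is the quickest way to distinguish coexpression from a mixture. Two clouds or a strong negative slope suggest merged populations or a gradient, so subcluster. Cells high for both support a mixed state, particularly if IL1B or TNF appears alongside MRC1, CD163 or MERTK.

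3. Check for a handling response. Warm digestion induces inflammatory genes together with FOS, JUN and heat shock genes. If these track the inflammatory score, rescore without the stress-responsive genes and, if possible, compare with cold-dissociated tissue or nuclei.

4. Check doublets and ambient RNA. High counts with neutrophil or fibroblast markers suggest doublets to remove, while S100A8 or collagen transcripts across unrelated cell types call for ambient correction.

If the pattern holds, run pseudobulk differential expression against the other macrophages, with sample as a blocking factor. Then confirm coexpression by RNAscope or immunostaining for a macrophage marker and one or two markers per program. Sections bypass dissociation and show whether the cells sit near damage, vessels or fibrosis.

For now, name the cluster by its distinguishing genes. Claiming a transition toward repair would need a time course or fate mapping, and claiming repair function would need an assay such as efferocytosis on sorted cells.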